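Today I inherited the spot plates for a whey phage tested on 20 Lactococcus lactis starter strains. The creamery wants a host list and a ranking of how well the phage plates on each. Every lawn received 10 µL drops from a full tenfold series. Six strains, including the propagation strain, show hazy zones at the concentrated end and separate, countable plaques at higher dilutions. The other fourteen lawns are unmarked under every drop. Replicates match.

Before counting, I should ask whether any plate leaves replication in doubt. That happens when concentrated phage makes a zone but dilution never reveals plaques. Such a zone could reflect non-productive damage or an infection that spreads poorly in agar, and it takes a titre change in broth to tell which.

Here, all six strains with haze also have individual plaques further down the series. Those plaques took repeated rounds of infection, so replication is already demonstrated and liquid cultures are unnecessary. I can score these in the ordinary way.

For each of the six, I will divide the plaque count by 0.01 mL and by the dilution, expressed as a fraction, to get PFU per mL. Dividing that titre by the titre on the propagation strain gives efficiency of plating, which provides the ranking. I will show the spread between replicates so that nobody reads much into small differences. The remaining fourteen go down as having no effect in the spot assay, and the creamery gets a list of six hosts.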